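Feeble growth from pooled yeast colonies, my dear student, is easily read as evidence that two proteins don't bind. Yet in a two-hybrid assay, real binding may trigger growth in just a small fraction of colonies. The reason is unknown, but scoring them individually exposes the responders.

Normal-looking glucocerebrosidase staining can deceive too. In progranulin-related dementia, an antibody may count an accumulating, unfinished form of this enzyme together with the dwindling mature form. Both reassuring negatives come from adding unlike things, so consider your own plan.

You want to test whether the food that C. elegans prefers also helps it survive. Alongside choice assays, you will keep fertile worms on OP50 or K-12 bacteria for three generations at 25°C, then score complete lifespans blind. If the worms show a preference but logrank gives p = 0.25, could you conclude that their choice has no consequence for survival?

That p-value would add together phases of life that can disagree, allowing one to mask another. On these foods at 25°C, the difference lies mainly before adult day 10. Those days are your responding colonies, while later deaths dilute the signal or, like the unfinished enzyme, offset it. You could call a choice inconsequential when it is worth 15% of mean lifespan.

So no, that result would neither establish equality nor limit the benefit. Before collecting data, make the generalized Wilcoxon test your primary analysis, because it counts early deaths more heavily. Aim for five independent trials, stratify by trial, and give logrank as well. Then state how much the choice could matter using the confidence interval for the difference in mean lifespan.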